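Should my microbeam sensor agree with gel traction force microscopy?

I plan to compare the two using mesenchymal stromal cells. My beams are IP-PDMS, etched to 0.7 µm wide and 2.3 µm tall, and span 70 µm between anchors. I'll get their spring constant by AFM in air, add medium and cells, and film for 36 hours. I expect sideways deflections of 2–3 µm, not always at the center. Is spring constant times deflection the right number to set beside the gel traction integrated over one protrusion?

A beam force is the product of two separate measurements, a displacement filmed in culture and a stiffness obtained beforehand. The product is only right if that stiffness applies in the dish. Etched IP-PDMS beams of your shape measure around six times stiffer in air than in liquid, so your plan would inflate the beam side of the comparison about sixfold.

Theory won't rescue it. With the dry modulus, the clamped beam formula falls roughly eightfold below the wet stiffness, and nonlinear finite elements at 1 nN fall about threefold below. Measure the stiffness in liquid instead.

1. Print spare beams along the substrate edge and give them the same etch and processing as your sensors.
2. Mount the substrate at 90° in the AFM bath, so the probe loads them sideways as the cells will.
3. Fit a tipless cantilever whose stiffness k_c is within threefold of the beam's, and calibrate it in the liquid. About 0.005 N/m suits a wet beam near 0.002 N/m.
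4. Slowly record force against piezo travel on rigid substrate and at midspan. Begin with a 1.2–2 nN setpoint and 3–8 µm of travel.
5. Take S as the rigid slope over the beam slope, and compute k = k_c/[(S − 1)cos²θ], with θ the cantilever tilt.
6. Repeat in 37°C medium across your 36 hours. Warming and soaking should make little difference.
7. Stretching may stiffen the beams at your 2–3 µm deflections, so extend the wet curves to 3–4 µm of beam deflection. If they bend, read force from the curve, recorded at the position where the cell pulls.
8. If they stay straight, use F = kδ at the center. At a fraction ξ of the span, use F = kδ/[64ξ³(1 − ξ)³], measuring the deflection δ at that spot.

Those are the forces to set beside your integrated gel tractions.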